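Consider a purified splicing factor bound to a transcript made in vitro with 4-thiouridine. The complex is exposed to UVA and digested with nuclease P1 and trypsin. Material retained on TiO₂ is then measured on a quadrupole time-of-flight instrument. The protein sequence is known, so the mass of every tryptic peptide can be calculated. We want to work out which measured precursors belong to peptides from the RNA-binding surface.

Each neutral precursor mass equals the peptide mass plus whatever RNA remains attached. P1 leaves 5′-monophosphates, so begin with 4-thio-UMP, at 340.0130 Da. Crosslinking eliminates H₂S:

340.0130 − 33.9877 = 306.0253 Da.

Reasoning from the enzyme alone stops here. Suppose, however, that a crosslinked dinucleotide survives digestion and later sheds its second nucleoside, leaving the bridging phosphate behind. This adds HPO₃:

306.0253 + 79.9663 = 385.9916 Da.

That route is unproven, but this product can be the most frequent adduct after TiO₂ enrichment. Its mass matches neither the monophosphate nor an intact dinucleotide. It follows that even a minimal search needs +385.9916 Da alongside +306.0253 Da, both cleavable and permitted on every residue.

The same sum would result if the HPO₃ sat on the peptide. Lambda phosphatase distinguishes these cases because it strips protein phosphates while largely sparing nucleotides. The diphosphate's continued dominance after such treatment argues for the nucleotide, although each site still needs fragments showing unphosphorylated serine, threonine and tyrosine.

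Arithmetic cannot predict abundance, and the supporting evidence is limited to yeast, so tally the adducts for this complex.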